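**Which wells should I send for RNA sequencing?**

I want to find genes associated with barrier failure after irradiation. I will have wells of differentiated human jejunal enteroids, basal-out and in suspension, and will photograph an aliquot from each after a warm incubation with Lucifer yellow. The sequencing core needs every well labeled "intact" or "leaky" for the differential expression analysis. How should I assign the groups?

Most people would label wells with bright lumens "leaky" and move on to the gene list. But such enteroids accumulate Lucifer yellow at 37°C with their barriers working. You could fill your leaky group with healthy samples, and deeper sequencing would not repair the labels.

Experience with this differs from lab to lab, so begin with unirradiated aliquots. Load at 100 µM for 30 minutes at 37°C, then rinse three times in medium with calcium and no dye. Note the bright fraction and track those lumens against local background at 30, 60 and 90 minutes from the start of loading. Alongside, expose a loaded aliquot to 2 mM EDTA for 30 minutes.

Don't label mostly dark wells yet, as they may never have loaded or may have drained during rinsing. Image a fresh aliquot in dye before and after EDTA.

If controls fill only after EDTA, group by exclusion. If they hold dye until EDTA releases it, group by retention, allowing for bleaching, and sequence retaining versus draining wells as a contrast for gross barrier failure.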